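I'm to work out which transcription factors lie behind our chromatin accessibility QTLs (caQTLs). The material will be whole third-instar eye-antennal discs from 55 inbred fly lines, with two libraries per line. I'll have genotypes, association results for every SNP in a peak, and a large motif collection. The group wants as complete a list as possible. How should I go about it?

These discs hold progenitors, photoreceptors and antennal cells, so a single enrichment figure would lump together populations with different rules. When only one fraction of a sum carries an effect, the others make it look slight. I remember this from Fabry mouse kidney, where enzyme therapy clears some forms of a stored lipid and hardly touches others. Total lipid then compresses the differences between treatments.

For a photoreceptor factor, my untouched fraction would be all the caQTLs and idle motif matches in regions where it does nothing. Testing everything together would return the tissue-wide factors, and I'd hand over a short list believing it complete.

So I'll test cell type by cell type. A published single-cell ATAC atlas of third-instar discs will do, since it only supplies the regions. For each region set, my foreground will be the caQTLs inside it, and my background the tested, non-associated SNPs also inside it. I'll score both alleles, initially call a motif altered at an absolute difference above 2, and try nearby cutoffs to suit my scale. Then come Fisher's exact tests, corrected over every motif and set, plus a pooled run for the broad factors.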